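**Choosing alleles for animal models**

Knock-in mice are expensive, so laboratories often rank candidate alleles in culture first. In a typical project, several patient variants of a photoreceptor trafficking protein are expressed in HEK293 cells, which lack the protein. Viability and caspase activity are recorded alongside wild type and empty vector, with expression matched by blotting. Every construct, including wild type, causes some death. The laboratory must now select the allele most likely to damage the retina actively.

Ranking alleles by their excess toxicity over wild type can discard the best candidate. The host may express a redundant paralog, and added wild type may then raise their combined activity enough to kill cells. Against that reference, a harmful allele looks ordinary.

Before ranking, measure paralogs in the host and, where possible, in retina. If one is abundant in the host, test vector, wild type and every variant under both control and paralog siRNA. Deplete a day before adding plasmid, keep vector cells healthy, and verify depletion and matched expression at harvest. Express each readout as a ratio to vector with the same siRNA, then test the construct-by-siRNA interaction across independent experiments.

Favor alleles that remain toxic when wild type returns to baseline, since merely inactive alleles should behave like vector. If everything remains toxic, check depletion and titrate expression.

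Evidence for this masking is sparse and its mechanism is unsettled. Before ordering mice, repeat with a second siRNA and seek confirmation in patient-derived cells against corrected controls.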